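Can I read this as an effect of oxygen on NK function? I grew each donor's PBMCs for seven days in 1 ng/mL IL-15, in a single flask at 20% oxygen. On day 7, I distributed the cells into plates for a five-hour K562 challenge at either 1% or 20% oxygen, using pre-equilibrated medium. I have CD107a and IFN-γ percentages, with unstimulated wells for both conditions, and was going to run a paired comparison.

Go ahead with the paired comparison, subtracting each condition's unstimulated background first. Day 7 becomes misleading when PBMCs spend the week at different oxygen levels. The normoxic NK cells then divide and apparently lose cytokine output, so the IFN-γ suppression visible on day 3 can reverse. Your cells shared one flask until the challenge, so both arms have the same division history, and five hours is too short to change that appreciably. You can keep your harvest day and interpret any difference as the effect of oxygen during the challenge.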